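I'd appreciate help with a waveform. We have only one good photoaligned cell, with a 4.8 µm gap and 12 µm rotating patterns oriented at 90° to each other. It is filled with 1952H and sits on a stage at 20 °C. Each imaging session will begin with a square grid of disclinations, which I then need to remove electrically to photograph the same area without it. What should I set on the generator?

The important detail is that you are starting from an existing grid, which can partly reappear after a plain low-frequency reset. Your mixture's crossover is 1.74 kHz at that temperature, so set 8 Vrms and sweep down from 5 kHz to 1 kHz. Hold there before switching off, and allow tens of seconds for the change. Follow the full sequence, which leaves fewer defects than direct drive. A few may survive, so let the cell relax unpowered and inspect it without polarizers as well as with them before taking your photograph.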